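Can a cell be prepared without being changed? The ciliate Tetrahymena, held still under a coverslip, can gradually develop large bodies full of vesicles, possibly from stress. These collect membrane dye and may be mistaken for the normal compartments that the microscopist came to see.

Primary blood vessel cells, given a plasmid, often make little of its protein. They probably detect the foreign DNA and suppress it, and inhibiting two immune signalling kinases improves expression. In each case, the cell seems to be answering the procedure.

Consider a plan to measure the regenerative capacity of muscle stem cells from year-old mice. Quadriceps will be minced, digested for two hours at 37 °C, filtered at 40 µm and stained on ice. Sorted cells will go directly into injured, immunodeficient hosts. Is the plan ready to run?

Here too, responsive cells endure a long procedure before assessment. The digest corresponds to time under the coverslip, and the graft, like plasmid expression, is the performance that suffers. Weak engraftment could be blamed on age when isolation had contributed. As in the vessel cells, the response can be blocked, although the kinases differ.

The plan needs revision, because digestion activates p38 and JNK, reducing survival and engraftment even in cells never cultured. Include 10 µM SB202190 and 2.5 µM SP600125 through to collection from the sorter, with one-tenth strength in harvest buffer and washes. Limit digestion to about 40 minutes, transferring released cells to ice halfway and giving the fragments fresh enzyme.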